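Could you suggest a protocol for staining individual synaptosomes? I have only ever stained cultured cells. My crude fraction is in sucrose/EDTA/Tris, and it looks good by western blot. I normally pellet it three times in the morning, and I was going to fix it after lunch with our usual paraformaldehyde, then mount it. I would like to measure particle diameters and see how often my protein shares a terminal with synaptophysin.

Leave the paraformaldehyde for your cultures. It clumps floating synaptosomes even with a quick, cold fix and a glycine quench, which would inflate your diameters and could create false overlap. Use EGS, ethylene glycol bis(succinimidyl succinate). Also drop any dispensable spins and the lunchtime wait, because both aggregate unfixed material.

Resuspend your last pellet in ice-cold PBS, as your Tris would use up the EGS, and push it once through a 27-gauge needle. Add EGS, freshly dissolved in dry DMSO, to 2–2.5 mM. Ten minutes later, add glycine at pH 7.0 to 50 mM and leave it for 30 minutes at 4°C. Rest a dilute suspension on polylysine coverslips for an hour, where opposite charges secure it without spinning. Rinse twice, give it 10 minutes in 0.05% Triton X-100, block and stain.

The improvement is only qualitatively established, so compare diameters with unfixed material plated equally sparsely, and test your antibody. Before believing any overlap, process a mix of two differently dyed portions. Anything showing both dyes is probably an aggregate.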